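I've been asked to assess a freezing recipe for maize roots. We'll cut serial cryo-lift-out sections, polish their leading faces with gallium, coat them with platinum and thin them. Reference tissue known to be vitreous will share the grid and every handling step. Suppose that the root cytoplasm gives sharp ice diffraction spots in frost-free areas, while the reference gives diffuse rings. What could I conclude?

Warming in transfer is the obvious objection, but it would have crystallised the reference too.

I do notice that the polishing beam enters an uncoated surface. Roughness there probably scores the face beneath and spoils its later coating, so our lamellae may have thickness streaks. Capping the tops before polishing can reduce those, though experience varies between labs and anyone needing smooth lamellae should test it.

To mislead me, however, streaks would have to imitate my signal. Uneven thickness changes how many electrons get through, but it cannot give amorphous water a crystal lattice. Spots at ice spacings mean crystals, however streaky the lamella. I'll prepare the sections as planned, and with that result I would conclude that the recipe had failed to vitrify the regions sampled.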